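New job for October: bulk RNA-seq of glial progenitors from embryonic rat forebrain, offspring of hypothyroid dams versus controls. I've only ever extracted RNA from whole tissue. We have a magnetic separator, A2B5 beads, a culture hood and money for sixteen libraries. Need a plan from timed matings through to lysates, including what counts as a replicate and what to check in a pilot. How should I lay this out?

Most A2B5-positive cells from embryonic rat dorsal forebrain are neurons, even after PSA-NCAM depletion or extra columns, so remove them by culture before lysis. I'd use eight dams per group, pooling each litter into one library, because the treated dam is the replicate.

1. With animal approval, start about ten females per group to cover failed matings. Give 0.02% methimazole in drinking water from gestational day 6, or two weeks before mating for deficiency from conception.
2. Stagger matings so each collection includes both groups. Choose E15, when the progenitor fraction is highest.
3. Pilot two litters per group, checking maternal T4 and TSH, yield and viability above 85%. Contamination varies, so stain for Tuj1 before and after culture, aiming for none afterwards. Expect A2B5 and nestin, without Olig2 or PDGFR alpha dorsally.
4. Pool four to six forebrains per litter, saving tails for sexing and maternal serum. Digest with papain and DNase, filter, label cold, deplete PSA-NCAM-positive cells, then select A2B5.
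5. Grow about seven days on fibronectin/laminin in serum-free DMEM/F12 with N2 and 10 ng/ml bFGF, passaging twice. The neurons adhere weakly and die off.
6. Reserve cells for flow, since composition shifts can mimic expression changes. Lyse at least 100,000 in 350 µl guanidinium buffer and store at minus 80°C.

Culture could erase the hormone effect. For the in vivo state, pilot RNA-compatible fixation and sorting for Tuj1-negative cells, or select PDGFR alpha at E18 to E19 if you specifically want oligodendrocyte precursors.

Expect far less RNA than from tissue, so use microcolumns with DNase and quantify by fluorescence. Aim for RIN above 8 and prepare all sixteen libraries together.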